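An enzymologist who replaces an enzyme's stem with a tiny linker, and loses activity, naturally assumes that the stem's sequence matters. Yet a medium-length linker can work perfectly. The tiny one possibly causes misfolding. Whenever removing one feature harms something else, the most dramatic defect can be the most misleading.

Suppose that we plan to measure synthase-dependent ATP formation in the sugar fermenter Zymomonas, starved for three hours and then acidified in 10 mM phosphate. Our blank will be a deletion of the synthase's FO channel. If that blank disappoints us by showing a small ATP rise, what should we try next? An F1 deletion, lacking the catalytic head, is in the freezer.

You'll be tempted to switch strains and keep the flatter trace. But that selects the alteration with the worst defect, just like trusting the tiny linker. Fermentation, like folding, has to survive for the comparison to mean anything. Otherwise you may award the synthase ATP that it never made.

And the starved F1 deletion can indeed lose much of its ability to make ATP from glucose, while an FO deletion can keep that ability and still respond to acid. We don't know why, and the evidence is slim, but your disappointing blank may be the better one.

So run both beside wild type, and divide each starved batch among acid, mock and 5 mM glucose. Subtract only a mutant that matches wild type on glucose, and report whatever acid response it retains as unexplained.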